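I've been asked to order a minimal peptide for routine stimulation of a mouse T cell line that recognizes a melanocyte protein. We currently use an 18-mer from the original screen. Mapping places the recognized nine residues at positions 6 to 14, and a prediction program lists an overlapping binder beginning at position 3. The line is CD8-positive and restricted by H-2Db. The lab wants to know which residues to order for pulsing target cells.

A hasty order would include four upstream residues as insurance and probably give me a worse reagent. That precaution belongs to class II epitopes, whose open groove lets the peptide extend outward, and whose native flank through P-4 can add severalfold to potency. H-2Db is class I. Its groove is closed at the ends and normally holds the peptide's own termini, so extended versions generally need trimming before they bind well. I'll order positions 6 to 14 with free termini and run the usual titration against the 18-mer.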